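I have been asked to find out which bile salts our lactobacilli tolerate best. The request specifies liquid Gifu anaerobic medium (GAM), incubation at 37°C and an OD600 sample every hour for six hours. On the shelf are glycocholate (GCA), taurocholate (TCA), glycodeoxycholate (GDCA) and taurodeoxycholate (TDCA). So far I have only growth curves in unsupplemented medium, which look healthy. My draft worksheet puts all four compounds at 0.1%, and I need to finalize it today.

What does this job need physically? I must be able to pipette every culture at hour six, and that makes me question the GDCA row. GAM with 0.1% GDCA can gradually solidify after looking perfectly ordinary at inoculation. I could not tell whether readings from such a tube were high or low, and plating would suffer from the same unrepresentative samples.

I will therefore write 0.05% for GDCA. Should TDCA come down too, given that both are deoxycholate conjugates? No, it remains usable at 0.1%, as do GCA and TCA.

The warning rests on little evidence, so I want a six-hour dry run in our batch of medium. Each condition gets a sterile tube and an inoculated one, and I will tip and pipette them hourly. Anything that thickens gets retested at a lower dose.

For the real curves, I will subtract blanks and calculate 100 × treated OD600 / bile-free OD600 at each hour. That is relative turbidity, so any claim of killing needs colony counts. Since my doses now differ, I will add a set with every salt near 1 mM to rank them.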